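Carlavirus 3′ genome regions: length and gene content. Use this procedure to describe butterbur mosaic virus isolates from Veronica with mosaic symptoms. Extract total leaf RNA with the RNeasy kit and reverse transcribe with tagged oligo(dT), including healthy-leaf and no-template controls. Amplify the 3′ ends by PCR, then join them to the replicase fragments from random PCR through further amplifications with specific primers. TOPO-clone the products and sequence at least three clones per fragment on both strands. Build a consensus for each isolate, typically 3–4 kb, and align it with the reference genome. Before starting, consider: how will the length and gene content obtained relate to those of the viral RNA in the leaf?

The consensus should faithfully represent the length and gene content of the corresponding 3′ region of the predominant viral RNA. Its 3–4 kb will cover the end of the replicase gene, the three triple gene block genes, the coat protein gene, the cysteine-rich protein gene and the 3′ untranslated region. The rest of the roughly 8.7 kb genome lies upstream of the amplified region.

Carlavirus RNA is polyadenylated, so tagged oligo(dT) anchors the sequence at its natural 3′ end, although it does not preserve the tail's length. Infected leaves also contain shorter subgenomic RNAs with the same end, which might seem likely to truncate the result. However, these lack the replicase sequence and cannot supply the products that bridge to it, and where they overlap the genome they have the same sequence.

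Sequencing at least three clones on both strands removes most sporadic polymerase and reading errors. With clean controls and matching fragment overlaps, annotate the open reading frames and compare their lengths and order directly with the reference.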